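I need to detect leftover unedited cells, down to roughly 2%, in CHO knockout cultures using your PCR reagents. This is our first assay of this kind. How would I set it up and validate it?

I'd use qPCR specific for the unedited allele, normalised to an untouched reference locus. I don't know which reagents you have, but you need a hot-start, non-proofreading qPCR mix.

Sequence the edited alleles first, then place one primer inside the deletion or with its 3' end across the edit. Aim for an 80 to 150 bp product. Run triplicates with 50 ng of purified DNA, 0.3 µM primers and 40 cycles, choosing the annealing temperature between 58 and 68 °C that best separates parental from knockout DNA.

Small indels can still amplify and mimic unedited cells. If hotter annealing isn't enough, try a magnesium-free Taq buffer with 200 µM dNTPs, titrating MgCl₂ in small steps around 0.8 to 1.0 mM to suppress mismatched priming. Results vary between labs, so check on your own clones and recheck qPCR efficiency.

To validate, mix parental cells into a sequence-confirmed knockout clone at 0, 0.5, 1, 2, 5, 10 and 100% before extraction. Use your own parental line, because CHO copy numbers vary. Look for 90 to 110% efficiency, with the 2% mix about 5.6 cycles behind pure parental and at least three cycles ahead of any knockout background. Confirm detection in at least 19 of 20 replicates at 2%, across three days and separate extractions. Include 0%, 2% and water controls in every run, and handle parental DNA last to limit contamination.

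The assay measures unedited alleles, so partly edited cells also contribute. If background is still too high, try droplet digital PCR. For pools carrying many different indels, amplicon sequencing is the better choice. Sanger sequencing won't reliably reach 2%.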